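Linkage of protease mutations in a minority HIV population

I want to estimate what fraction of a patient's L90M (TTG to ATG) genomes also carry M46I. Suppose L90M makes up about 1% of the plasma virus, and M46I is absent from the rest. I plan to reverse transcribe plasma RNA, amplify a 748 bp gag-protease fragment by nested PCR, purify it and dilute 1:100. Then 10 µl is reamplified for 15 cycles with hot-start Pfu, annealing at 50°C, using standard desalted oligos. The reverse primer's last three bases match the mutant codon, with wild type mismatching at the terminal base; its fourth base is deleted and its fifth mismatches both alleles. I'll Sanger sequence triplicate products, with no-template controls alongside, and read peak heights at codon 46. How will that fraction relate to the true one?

The peak ratio at codon 46 represents L90M genomes only if nearly all the sequenced product comes from them. Starting from 1%, a 100-fold enrichment gives only about half mutant-derived product, and 90% purity needs roughly 900-fold. Wild-type carry-through does not cancel in the ratio, because it contributes only to the M46 peak.

That enrichment depends on one terminal T:T mismatch. The deletion and the fifth-position mismatch destabilise the primer on both alleles, which sharpens discrimination with a polymerase that cannot edit. Pfu, however, has a 3′ to 5′ proofreading exonuclease, and standard desalted oligos have no protection against it. It will remove the mismatched terminal base and extend on wild type. The frayed end also encourages further trimming on both alleles, erasing their difference. Hot start only delays this activity until cycling begins, and annealing at 50°C readily allows the shortened primer to bind. Some preference might survive, but hundreds-fold is implausible.

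If the true linked fraction is f and the enrichment is E, the expected M46I signal is f × E/(E + 99). With complete linkage, that gives 1% without enrichment and about 5% with fivefold enrichment, both below the rough Sanger detection limit of 10–20%. Triplicates would agree, and no-template controls would stay clean, since neither tests allele selectivity.

The measured fraction will therefore greatly underestimate the true one, probably reading as zero even if every L90M genome carries M46I. The selective step should use a non-proofreading enzyme such as hot-start Taq, or a primer with 3′ phosphorothioate protection validated with Pfu. Selectivity should be established on wild type alone and on a 1% double-mutant mixture at the same DNA input, which should read as nearly pure M46I. Codon 90 in the product cannot verify this, because an intact primer writes that sequence itself.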